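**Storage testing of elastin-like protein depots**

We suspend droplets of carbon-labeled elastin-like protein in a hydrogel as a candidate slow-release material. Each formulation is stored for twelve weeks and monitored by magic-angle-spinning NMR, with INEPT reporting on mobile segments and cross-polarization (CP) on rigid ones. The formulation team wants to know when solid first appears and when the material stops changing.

1. Give each signal its own expected curve, and never pass a batch because it retains INEPT intensity. INEPT can strengthen and sharpen over weeks despite solid buildup, probably because the remaining liquid protein tumbles faster.
2. Acquire both spectra straight after packing and repeatedly for two days, fitting the slopes separately. Solid can be present within hours.
3. Continue through week twelve even if CP levels off, because INEPT may still be climbing. Treat differences of about 10% between sessions as uncertain.
4. Measure proton and carbon T2, then divide INEPT area by exp(−tH/T2H − tC/T2C), using the total transfer delays tH and tC. This approximately separates the amount of mobile protein from its motion.
5. Inspect parallel samples for surviving droplets and run their supernatants on a gel. Fragments suggest proteolysis and a growing intact band suggests dissolution, either of which could also sharpen lines.
6. Establish the curves afresh for every formulation. The evidence for a late rise is narrow, laboratories disagree, and material that hardens throughout may not show it.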